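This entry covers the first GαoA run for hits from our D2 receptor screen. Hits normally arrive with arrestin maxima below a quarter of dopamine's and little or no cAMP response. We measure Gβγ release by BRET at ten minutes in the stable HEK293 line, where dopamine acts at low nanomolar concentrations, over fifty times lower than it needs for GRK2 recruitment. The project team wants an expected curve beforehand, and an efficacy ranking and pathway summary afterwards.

With coupling this efficient, slight D2 activation can saturate the GαoA sensor, so very weak agonists look full.

1. Predict 95-100% of dopamine's maximum, including for cAMP-silent hits. An intermediate guess underrates the spare receptors.
2. Dose to about 10 µM and fit the top freely, because weak agonists gain less potency than dopamine.
3. Check dopamine's EC50 and include aripiprazole, since other labs do not always see saturation. If aripiprazole matches dopamine, do not rank by plateau.
4. Rank efficacy by Gαi1 or arrestin responses, which are less amplified. Match read times and control GRK2, as both can distort comparisons.
5. Fit each pathway globally to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. A is concentration, τ is efficacy and KA is the functional dissociation constant. Share maximum Em and slope n, because they belong to the system.
6. Subtract dopamine's log(τ/KA) from each hit's to cancel assay gain. Report bias only when these values differ significantly between pathways, and cross-check with Gαi1. Record bias as unquantified wherever a response is undetectable.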